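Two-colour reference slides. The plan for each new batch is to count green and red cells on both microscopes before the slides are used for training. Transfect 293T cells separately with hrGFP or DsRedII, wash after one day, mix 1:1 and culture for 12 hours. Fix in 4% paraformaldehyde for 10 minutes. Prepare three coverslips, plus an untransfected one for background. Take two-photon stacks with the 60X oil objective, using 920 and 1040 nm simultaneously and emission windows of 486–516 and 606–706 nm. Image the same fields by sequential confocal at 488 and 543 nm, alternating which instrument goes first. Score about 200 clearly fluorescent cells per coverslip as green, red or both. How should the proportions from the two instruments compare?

Let's ask what each detector actually counts, which is any light in its window, whichever laser caused it. The 920 nm beam will excite some DsRedII, and 1040 nm may weakly excite hrGFP. That limits independent adjustment of brightness, but each protein still emits its own spectrum. The 486–516 nm window catches the hrGFP peak and essentially no mature DsRedII, while 606–706 nm catches the red tail and very little hrGFP. To turn single-colour cells into doubles, leakage would have to approach the true signal, and these windows keep it far below that.

What else could look green? DsRed proteins can contain a green-emitting species, so a very bright red cell may have a faint green component. It is usually weak in DsRedII and would be present on both microscopes, so it should leave that cell clearly in the red cluster. We should set thresholds from those clusters as well as from the untransfected coverslip, which shows us the autofluorescence we would get with no protein at all.

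We should also ask whether real doubles could arise. The cells were transfected separately and washed before mixing, so twelve hours allows little plasmid carry-over to be expressed. Most apparent doubles will be overlapping cells, which the stacks should resolve. If there are no real doubles, we will see two separate arms on a plot of green against red intensity, with almost nothing between them.

We should therefore get closely matching proportions from the two instruments, probably within roughly a few percentage points, with almost every cell green or red and very few scored as both. The split should be broadly even, although unequal transfection or slower red maturation may shift it from 50:50 on both instruments. The plan is a sound check for each batch.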